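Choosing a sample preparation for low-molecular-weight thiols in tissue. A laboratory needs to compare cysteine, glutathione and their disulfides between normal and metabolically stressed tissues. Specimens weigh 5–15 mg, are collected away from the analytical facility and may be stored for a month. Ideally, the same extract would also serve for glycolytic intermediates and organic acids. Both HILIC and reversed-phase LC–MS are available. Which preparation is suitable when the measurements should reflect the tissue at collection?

I would snap-freeze at collection and extract in cold aqueous methanol containing N-ethylmaleimide (NEM). Blocking thiols during extraction limits artificial disulfide formation, and the same extract suits most glycolytic intermediates and organic acids.

Freeze specimens within seconds of excision, ideally with liquid nitrogen-cooled clamps, because ischaemia rapidly changes glycolysis. Transport on dry ice and store intact at −80 °C, where a month is reasonable. Weigh and pulverise without thawing.

Per 10 mg, add 500 µL of ice-cold 80% methanol containing fresh 25 mM NEM, with the aqueous portion buffered by 10 mM ammonium acetate near pH 7. Include labelled disulfides and NEM-derivatised labelled thiols as internal standards. Homogenise immediately, leave on ice for 30 minutes and centrifuge at 16,000 g for 10 minutes at 4 °C. Keep the pellet for protein normalisation, and analyse within a day or freeze aliquots.

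Use reversed phase with 0.1% formic acid for the NEM adducts and GSSG, and HILIC for cystine and central metabolites. The adducts can give two diastereomer peaks, so integrate both. Cysteine-NEM also rearranges on standing, so prepare calibrants alongside samples.

Report cysteine-NEM as total available cysteine, because NEM also draws out cysteine reversibly bound to carbonyls such as pyruvate. How much this matters in tissue is uncertain. If pyruvate differs between groups, extract some powder without NEM and compare their adduct, 2-methyl-2,4-thiazolidine dicarboxylate, before concluding that free cysteine is unchanged.

Before the study, spike labelled reduced thiols into the extraction solvent as it meets spare tissue, and look for labelled disulfides, including mixed ones. Oxidation of just 1% of the glutathione can double apparent GSSG.

If labile phosphates matter most, split the frozen powder and extract half in 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid, then neutralise with ammonium bicarbonate. This stops enzymes more reliably, but the acidity slows NEM trapping. If the site cannot freeze specimens immediately, homogenise them there in the NEM solvent and ship on dry ice, after checking storage stability.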